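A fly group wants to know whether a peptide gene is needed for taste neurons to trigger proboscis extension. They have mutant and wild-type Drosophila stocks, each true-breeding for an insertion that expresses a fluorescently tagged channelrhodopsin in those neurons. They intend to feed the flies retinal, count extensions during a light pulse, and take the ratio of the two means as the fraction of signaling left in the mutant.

Each count depends on both neuronal development and signaling. Suppose the insertion damages the neurons in a fraction p of flies. If intact flies average S extensions and damaged flies average D, then

mean = (1 − p)S + pD.

Taking D as zero for simplicity gives

mutant mean / control mean = (S_mutant / S_control) × (1 − p_mutant) / (1 − p_control).

The desired signaling ratio emerges only when the two damage fractions are equal. Sharing an insertion does not ensure that, since a mutation can make neurons more vulnerable. More flies will not remove the extra factor.

We therefore want both fractions near zero. In C. elegans, the insertion wzIs30 disrupts HSN development in some homozygotes, while heterozygotes have normal-looking, light-responsive neurons. This fly insertion may be harmless, so compare neuronal morphology and unstimulated behavior at one and two copies in both backgrounds.

If two copies cause damage, mate insertion-homozygous males to otherwise identical females without it, separately for mutant and control. Assay heterozygous daughters, confirm that they respond, and inspect both genotypes' neurons. Persistent abnormalities prevent a purely signaling interpretation.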